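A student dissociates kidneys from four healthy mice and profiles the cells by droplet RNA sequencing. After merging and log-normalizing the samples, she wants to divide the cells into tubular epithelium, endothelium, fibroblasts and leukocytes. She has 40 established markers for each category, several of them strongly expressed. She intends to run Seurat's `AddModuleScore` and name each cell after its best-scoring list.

**1. When can choosing the best-scoring list mislead?**

It can mislead when the candidates are closely related states. Seurat draws controls from expression bins, and the broad top bin matches abundant markers poorly, giving each list an offset. If the true differences are small, the offsets can choose the winner. Such work calls for Adjusted Neighborhood Scoring, which selects controls closely matched to each marker's mean.

**2. Does that concern change her plan?**

No, because her four categories are distinct lineages. An endothelial cell expresses its own markers strongly and the other three sets hardly at all. The gap between scores is large compared with the offsets, so there is no close contest for them to tip. She should run `AddModuleScore` on the merged object and take the maximum.

**3. What should she look at afterward?**

A routine inspection is enough. She can plot the four scores by cluster and confirm that the labels agree with familiar genes, such as Pecam1 for endothelium and Ptprc for leukocytes.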